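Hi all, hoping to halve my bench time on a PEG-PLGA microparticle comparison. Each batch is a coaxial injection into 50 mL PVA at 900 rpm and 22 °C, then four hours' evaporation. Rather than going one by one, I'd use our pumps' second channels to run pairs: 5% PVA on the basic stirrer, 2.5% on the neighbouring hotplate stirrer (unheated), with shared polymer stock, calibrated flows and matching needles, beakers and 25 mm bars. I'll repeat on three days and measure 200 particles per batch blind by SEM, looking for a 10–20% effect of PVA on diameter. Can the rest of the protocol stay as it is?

Shared polymer stock, calibrated flows and matching needles, beakers and bars remove most of the ways two simultaneous batches could differ. Pairing also puts both PVA concentrations under the same room conditions. What remains is that 5% PVA always sits on one stirrer and 2.5% on the other.

Specifying 900 rpm works in a one-at-a-time protocol because the same machine gives essentially the same mixing each time. Across two models, the same setting need not do so. Actual speed, magnetic coupling and bar stability can differ, and even with the heater off, the plates may pass on different amounts of motor warmth over four hours.

Could that matter at your scale? Where turbulent breakup sets droplet size, diameter varies roughly as speed to the power of minus 1.2, so a 10% speed difference gives about a 12% size difference. Your coaxial needle may set much of the size and reduce that sensitivity, but the droplets still enter a stirred bath while liquid. A stirrer effect could therefore plausibly mimic or hide the 10–20% you are looking for. Blind SEM measurement prevents selection bias, and 200 particles tighten each batch mean, but neither separates PVA from stirrer. Three days with the same assignment would simply repeat any bias.

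Checking the speeds would settle only part of this, since it would miss differences in wobble and warming. Swapping the assignments covers these together and needs no extra equipment. With three pairs the swap would be unbalanced, so a fourth is worthwhile, and you would still need only four evaporation sessions instead of six.

Go ahead in pairs, but use four days, putting 5% PVA on the basic stirrer for two and on the hotplate stirrer for two, in random order. Leave each pump channel and needle position with its stirrer so that only the PVA changes station. Then estimate the effect from the four within-day log ratios of mean diameter, in which a consistent proportional station bias cancels on averaging. The rest of the protocol can stay as written.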